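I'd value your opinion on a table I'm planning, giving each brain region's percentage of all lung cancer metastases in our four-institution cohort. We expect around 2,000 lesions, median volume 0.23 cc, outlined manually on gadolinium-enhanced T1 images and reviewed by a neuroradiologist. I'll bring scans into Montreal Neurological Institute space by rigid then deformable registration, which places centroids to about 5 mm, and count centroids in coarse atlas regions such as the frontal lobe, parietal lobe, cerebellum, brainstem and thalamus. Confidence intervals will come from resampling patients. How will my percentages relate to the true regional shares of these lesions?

My first thought is that they should track the true shares closely, since you're counting well-defined centroids in large regions. What could spoil that is the 5 mm registration error. A 0.23 cc lesion is only about 8 mm across, and some near a border, say along the central sulcus, will land on the wrong side.

But to shift a share much, those mistakes would have to be common and run mainly one way. The lobes and cerebellum span several centimetres, so most centroids aren't at risk, and crossings in opposite directions largely cancel. The thalamus and brainstem have more border for their size, so their proportional error will be greater. Still, if each holds a few percent of the lesions, I'd roughly expect a net shift of a fraction of a percentage point, probably no more than their sampling uncertainty. Resampling patients also properly handles people who contribute many lesions.

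So the straightforward reading holds. Your percentages should be good estimates of the true regional shares, and I'd make the table as planned.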